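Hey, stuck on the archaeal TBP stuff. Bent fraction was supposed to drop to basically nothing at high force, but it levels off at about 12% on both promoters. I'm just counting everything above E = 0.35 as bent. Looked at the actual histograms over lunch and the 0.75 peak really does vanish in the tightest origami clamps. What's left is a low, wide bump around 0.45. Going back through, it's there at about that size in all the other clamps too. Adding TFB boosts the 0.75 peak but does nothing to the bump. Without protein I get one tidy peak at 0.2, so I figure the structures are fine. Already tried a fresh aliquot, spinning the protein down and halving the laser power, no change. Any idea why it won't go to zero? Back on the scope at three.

Your bent fraction probably does go to zero. The 0.75 peak vanishes, and your threshold is counting the 0.45 bump as bent. Since the bump ignores force, promoter and TFB, it is unlikely to be partial bending or fast exchange at the TATA box.

My first suspect is a background that can appear only when protein and origami are both present, so your protein-free control would miss it. Its cause is unknown. At three, run the same labelled promoter as a free duplex with and without TBP, matching buffer, concentrations and burst search. If the bump is absent there but present even in a zero-force clamp, treat it as origami-associated background.

If the duplex shows it too, check for something fluorescent in the prep. Run TBP alone at your working concentration for ten minutes and compare bursts per minute around 0.45 with a normal run. If they match, try storage buffer alone. Remake the buffer if that is dirty, and otherwise clean up the protein by gel filtration. If you have alternating excitation, a dual-channel burst search and a stoichiometry gate of roughly 0.3 to 0.7 may remove a contaminant from your existing data.

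If that blank is clean, TBP may be sticking to the dyes or nearby DNA and changing their brightness or mobility. Look for a shifted stoichiometry, acceptor lifetime or anisotropy in the bump, which should persist with a scrambled TATA box. Titrate TBP down to the lowest concentration that gives a good 0.75 peak, and try 0.01% Tween 20 or another 100 mM salt. If that fails, move or swap the dyes.

You can probably keep your force series. Fit three Gaussians near 0.2, 0.45 and 0.75, sharing positions and widths across clamps. If the controls point to origami background, also fix the middle area so it cannot absorb real signal. Choose it from normalised histograms with well-separated peaks, and check that your conclusions survive varying it. Take the bent fraction as the 0.75 area divided by the sum of the 0.2 and 0.75 areas. Report the bump separately with its controls, showing that it is flat with force. Avoid simply subtracting 12 points, because the bump inflates the denominator too. For a quick check before three, move the threshold to 0.6, and most of the plateau should disappear.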